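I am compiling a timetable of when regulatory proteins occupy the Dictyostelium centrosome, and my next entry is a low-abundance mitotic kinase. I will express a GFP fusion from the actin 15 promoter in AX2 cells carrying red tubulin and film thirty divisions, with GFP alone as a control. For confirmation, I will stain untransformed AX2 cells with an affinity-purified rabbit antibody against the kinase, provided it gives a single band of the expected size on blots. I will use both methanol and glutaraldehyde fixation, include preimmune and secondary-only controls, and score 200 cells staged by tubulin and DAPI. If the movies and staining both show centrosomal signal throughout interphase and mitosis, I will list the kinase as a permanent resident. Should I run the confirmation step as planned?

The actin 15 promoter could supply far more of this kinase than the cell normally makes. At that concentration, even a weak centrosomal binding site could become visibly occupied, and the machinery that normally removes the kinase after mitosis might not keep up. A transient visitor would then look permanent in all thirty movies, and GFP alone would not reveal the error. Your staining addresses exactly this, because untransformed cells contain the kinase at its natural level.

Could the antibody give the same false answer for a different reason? It could if it also recognized a structural component of the centrosome. Such a protein would be there at every stage, so the false signal would look like permanent residence, just as an overexpression artifact would. Affinity purification retains antibodies that bind both proteins, and a single band can hide a second protein of similar size. The preimmune control says nothing about antibodies raised by immunization, and both fixatives could preserve the wrong target. With a kinase this scarce, even weak binding to a concentrated neighbor might dominate the image. I cannot say that your antibody does this, but agreement with the movies would not exclude it.

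I would therefore replace the confirmation step. Knock mNeonGreen into the end of the endogenous gene, with no added promoter, and film it with red tubulin from interphase through division. Confirm the replacement by genomic PCR, and check that growth and mitotic duration match the parent strain. If the signal is dim, use a tandem tag to gain brightness at native expression. Base the timetable on those movies, recording stages without signal as "not detectable," since a faint pool could escape you.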